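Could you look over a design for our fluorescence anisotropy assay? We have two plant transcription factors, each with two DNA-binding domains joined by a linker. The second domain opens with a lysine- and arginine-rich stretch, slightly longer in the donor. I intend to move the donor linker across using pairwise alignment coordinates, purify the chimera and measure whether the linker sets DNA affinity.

Set the downstream cut by hand, because the alignment may count a donor basic residue as linker. Mark each complete basic stretch, line up their first and last residues, and put a gap within the shorter. Join the donor residue immediately preceding its stretch to the first residue of the recipient's.

In mouse fibroblast reprogramming, one arginine imported with the Oct6 linker essentially inactivates an otherwise partly active Oct4 chimera. Your affinities need not respond that way, but avoiding a second change costs nothing. Order the construct with only the recipient's basic stretch, whatever its resulting length.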